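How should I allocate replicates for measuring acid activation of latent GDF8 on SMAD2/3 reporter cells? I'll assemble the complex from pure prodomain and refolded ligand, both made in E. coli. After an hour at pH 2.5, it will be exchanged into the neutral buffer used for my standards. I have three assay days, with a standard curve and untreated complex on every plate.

Best answer: Day-to-day drift is the usual worry, and your curve on each plate covers it. The layout depends more on whether anything else feeds the signal, since a broadly responsive assay overcounts its target when other contributors are present. With partly purified conditioned medium, acid can produce extra reporter activity, possibly from host latent TGFβ, which untreated controls and dose curves miss. That calls for a selective antagonist, an acidified mock and a protease check.

Your proteins, though, come from bacteria, which make no TGFβ or activins, and the buffer exchange removes any pH difference. You can read GDF8 activity straight from the curve.

Perform an independent activation on each day, and plate three non-saturating dilutions in triplicate. Convert to mature GDF8 equivalents, correct for dilution and average within each day. Report the mean and spread of those three daily values.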